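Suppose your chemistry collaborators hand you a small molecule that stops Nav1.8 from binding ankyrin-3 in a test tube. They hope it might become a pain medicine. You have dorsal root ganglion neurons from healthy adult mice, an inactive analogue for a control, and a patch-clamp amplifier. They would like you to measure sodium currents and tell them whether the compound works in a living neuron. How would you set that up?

Start by asking what state the neuron is in. A pore blocker works on a resting cell, but this compound removes an anchor. That anchor seems to matter once injury or cAMP signaling has sensitized the neuron, probably because it keeps extra channels from being taken back inside. Patch only resting cells and you could bury a good compound, however large your sample.

So you sensitize them. Find a dose that stimulated cells tolerate, and apply compound or analogue for 24 hours. Then give 250 µM 8-Br-cAMP for 30 minutes at 37°C and go directly to the rig. Remember that order: compound, stimulation, recording. Stagger your coverslips, alternate treatments on the same day, and keep sessions equally short, because sensitization may not last.

Put most of your effort into those two stimulated groups. For 80% power, each needs about 16 times the square of the standard deviation over the difference you seek. Keep two smaller groups at rest.

Now pick neurons under 30 µm, in sodium-isolating solutions with 500 nM tetrodotoxin. Hold at −70 mV and deliver 100 ms pulses from −60 to +60 mV, 10 mV apart. Compensate 60–80% of the series resistance, and watch for voltage errors, which can be larger in adult cells. Your conductance is Imax/(Vtest − Vrev), meaning peak current density divided by the gap between its test voltage and sodium reversal.

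What do you look at first? Check that stimulation raised conductance in the analogue controls. Pilot this on total sodium current, where the change is clearer. The evidence here is narrow and comes from peptides and knockdown, so test both states with your molecule.

Finally, compare the stimulated groups, adjusting for culture. A confidence interval showing a reduction supports activity. One that excludes your prespecified minimum effect, with sensitization confirmed, means failure. Otherwise, repeat. And if current drops at rest too, check for toxicity or direct block before you call the chemists.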